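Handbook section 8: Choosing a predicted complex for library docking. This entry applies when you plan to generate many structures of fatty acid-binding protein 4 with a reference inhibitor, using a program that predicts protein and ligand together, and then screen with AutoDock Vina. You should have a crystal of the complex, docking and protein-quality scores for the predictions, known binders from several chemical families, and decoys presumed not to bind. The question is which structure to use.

Test any rule that rejects predictions for departing from the crystal pose. In β2-adrenergic and adenosine A2A receptors refined around ligands and screened in ICM, some pose-matching models screen worse than the crystal and some nonmatching models screen better. The effect isn't established for predicted structures, but if present it could make such a rule discard your best candidate.

1. Normalize the two scores so that higher is better, average them and retain the top 25. This limits the work to plausible complexes.

2. List each complex's hydrophobic, aromatic, ionic and hydrogen-bond contacts by residue, so that you can compare how the ligand is held.

3. Cluster using 1 − (contacts in both / contacts in either), cut at about 0.6, and take each cluster's top scorer, even from clusters of one. This avoids testing near duplicates.

4. Screen a few predictions that pass the pose rule, equally many cluster representatives that fail, and the crystal. Keep the best of three dockings per compound. The crystal reveals predictions that look correct but perform badly.

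5. Pick each group's winner by binder recovery on half the binders and decoys. Compare winners on the other half, repeatedly resampling it with replacement to estimate noise. Separate halves keep a fortunate pick from confirming itself.

6. Use the crystal if it wins. Otherwise, keep the rule when passing predictions win or tie. When a rejected prediction wins beyond noise, remove the rule and try the representatives first.

New members often ask, “Why would a wrong-looking model do better, and do I need to know before starting?”

The cause is unsettled. Refinement in those receptors changes which chemical families a pocket favors, so success probably reflects which families fill the binder set. The unusual winners could also be luck with particular compounds. You needn't resolve that, because step 5 measures performance on compounds that played no part in the choice. Put the families you care about in both halves and run the comparison.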